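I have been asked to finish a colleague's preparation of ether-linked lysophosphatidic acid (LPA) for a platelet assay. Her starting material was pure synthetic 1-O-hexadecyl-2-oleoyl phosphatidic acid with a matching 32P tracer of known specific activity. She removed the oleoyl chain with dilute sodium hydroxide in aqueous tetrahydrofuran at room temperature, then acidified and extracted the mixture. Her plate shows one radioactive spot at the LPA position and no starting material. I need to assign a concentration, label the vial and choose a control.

I should count an aliquot, calculate the concentration as usual and label the vial as alkyl-LPA plus oleic acid.

Is there any reason to distrust the single spot? There would be if she had used commercial bee venom phospholipase A2. Such preparations can bring along phosphatase activity, which turns some LPA into a neutral lipid that has lost its 32P and cannot show on film. But she cleaved the chain with dilute hydroxide, and no enzyme ever touched this material. Mild base hydrolyses the carboxylic ester while leaving the ether and the phosphate monoester intact. The ordinary reading of her plate holds, and I have no reason to hunt for a third lipid.

That leaves the arithmetic. I will scale the aliquot's counts to the whole extract, divide by the starting material's decay-corrected specific activity and then divide by the final volume. Working from recovered counts takes care of extraction losses. The control platelets will get vehicle containing the corresponding amount of oleic acid.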